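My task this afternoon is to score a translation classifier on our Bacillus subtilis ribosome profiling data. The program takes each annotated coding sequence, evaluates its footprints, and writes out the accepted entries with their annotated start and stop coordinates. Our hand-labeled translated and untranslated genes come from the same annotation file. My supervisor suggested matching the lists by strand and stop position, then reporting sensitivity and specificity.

I should match by strand and stop, just as suggested. A shared stop becomes misleading when a caller chooses its own starts and returns short fragments inside bacterial genes, as Ribo-TISH often does. A small in-frame tail then gets credit for the entire gene. For that kind of output, I would require 70% reciprocal overlap and compare loose and strict cutoffs.

This classifier only accepts or rejects whole annotated sequences, and our labels use those very coordinates. A prediction with a gene's stop is therefore that gene at full length. No fragment can appear in the output, so a series of overlap thresholds would have no truncation to reveal.

I'll do the join and count each gene once. Sensitivity is the number of matched translated genes divided by all genes labeled translated. Specificity is the number of unmatched untranslated genes divided by all genes labeled untranslated. Accepted genes that we never labeled stay out of both calculations. Then I can send my supervisor the two numbers, with a sentence describing the match.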